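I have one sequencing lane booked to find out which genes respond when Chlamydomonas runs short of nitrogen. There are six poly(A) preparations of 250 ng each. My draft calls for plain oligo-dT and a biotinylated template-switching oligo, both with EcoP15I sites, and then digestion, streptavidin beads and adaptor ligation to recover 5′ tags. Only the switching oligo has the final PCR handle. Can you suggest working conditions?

Change one reagent first: replace the plain oligo-dT with a 5′ biotin-TEG version, and use the same modification on your switching oligo. As drafted, you risk spending part of your only lane on artifacts that contain the primer's sequence. Modifying its 5′ end curbs their formation.

It may seem wrong to put biotin on the end you mean to discard. However, those fragments have no final PCR handle, so reaching the beads should not earn them a meaningful place in the library.

Use at least 100 ng of RNA and about 1.2 µM of each oligo. Following RNA hydrolysis, give the cDNA about three cycles with two biotin-TEG primers. Digest it, bind it, and add an adaptor whose two-base 5′ overhang is degenerate. After about twelve cycles between handle and adaptor, cut out the band with a roughly 25-base insert and read from the adaptor side.

This advice has only slim, qualitative backing. Before using the lane, run a shallow test and tally forward and reverse primer matches among the untrimmed reads.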